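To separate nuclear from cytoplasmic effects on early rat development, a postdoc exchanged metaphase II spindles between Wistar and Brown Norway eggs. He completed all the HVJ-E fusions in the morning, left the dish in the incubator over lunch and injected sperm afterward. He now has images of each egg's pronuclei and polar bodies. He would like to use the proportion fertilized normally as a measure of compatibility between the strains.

These counts could reflect the timetable as well as compatibility. Spindle manipulation can trigger activation despite the use of HVJ-E, so some eggs may have left metaphase over lunch. Rat eggs also activate readily after collection. He should stain tubulin and DNA at his usual injection time in both reconstructed and untouched eggs, looking for anaphase.

The remedy to try is fertilizing first. Taking a few recipients at a time, he should inject away from the spindle, go directly into 2.5 µM cytochalasin B for 5–10 minutes, and enucleate. Half of the donor karyoplast then gets 40–60 seconds in HVJ-E, followed by 3–5 minutes pressed against the egg beneath the zona. Thorough rinsing protects second polar body extrusion. Any break should wait until the batch is in culture.

This can bring mouse fertilization close to that of plain ICSI, but laboratories disagree and the benefit is unestablished in rats. He should test both schedules side by side on equally aged eggs, including plain ICSI, and count eggs with two pronuclei and a second polar body per reconstruction.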